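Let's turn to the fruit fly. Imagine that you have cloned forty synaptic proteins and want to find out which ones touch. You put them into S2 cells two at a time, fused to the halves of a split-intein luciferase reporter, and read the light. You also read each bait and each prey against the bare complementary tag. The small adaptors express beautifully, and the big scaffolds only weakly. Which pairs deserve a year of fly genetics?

Most of you want to divide each signal by the bait control times the prey control. But you have just assumed that ten times the product means ten times the background. What if it means only five times? Then every tenfold step unfairly halves the score. Your adaptors sink, even when they bind, and two barely expressed scaffolds float to the top.

So let the cells tell you the slope. Alongside your candidates and controls, run several dozen pairs that have no business binding. Bring in some nonsynaptic partners, and cover the whole expression range. Plot log signal against the log of the control product, and fit a straight line through those negatives only. Leave the candidates out, or you may fit away real binding.

Now take each candidate's log signal and subtract the line's prediction. That vertical gap is your score. Sort by it, and pursue pairs that beat 95 percent of the negatives.

The evidence for this comes from a narrow range of conditions, so check in your cells whether it separates known binders from fresh negatives better than division does.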